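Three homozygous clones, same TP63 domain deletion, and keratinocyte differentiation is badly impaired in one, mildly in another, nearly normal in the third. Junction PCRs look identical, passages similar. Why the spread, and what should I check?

My first suspicion is that the clones are not really the same genotype. A junction PCR only reports alleles that amplify, so an apparent homozygote can carry your deletion on one chromosome and a larger deletion, insertion or rearrangement on the other. Same-sized bands can also hide small frameshifts. This matters for p63, where both dose and altered C-terminal products can strongly affect differentiation.

Sequence the junctions, run a PCR inside the deleted segment to exclude a retained or inverted copy, and measure copy number just outside the deletion by ddPCR or qPCR. Long-range PCR with long-read sequencing will resolve anything odd. Also sequence the cDNA and blot for ΔNp63α with an antibody whose epitope is retained, using cells at a stage when p63 is normally abundant. Reduced or wrongly sized protein in the severe clone, or full-length protein in the near-normal one, would be the quickest clue. Replace any clone that fails.

If the alleles match, ordinary clonal variation is the likeliest cause. Pluripotent clones differ in differentiation bias and acquire changes such as 20q11.21 gain or TP53 mutations, while keratinocyte clones differ in growth potential. Run a SNP array and a mycoplasma test, and compare with three unedited clones taken through the same procedure. If those spread just as widely, your three mutants cannot yet establish a phenotype. Off-target edits are less likely, but the top predicted sites are cheap to check.

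Make sure the ranking itself reproduces across three side-by-side differentiations with matched density and reagent lots, because confluence alone can shift the outcome. Follow KRT5 and KRT14, then KRT10 and involucrin, to see where each clone stalls.

The decisive test is to repair the deletion in the severe clone and see whether it recovers. A faster fallback is to assay freshly edited pools with two different guide pairs, which averages out clonal quirks. Until then, don't assume that the most impaired clone shows the true phenotype.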